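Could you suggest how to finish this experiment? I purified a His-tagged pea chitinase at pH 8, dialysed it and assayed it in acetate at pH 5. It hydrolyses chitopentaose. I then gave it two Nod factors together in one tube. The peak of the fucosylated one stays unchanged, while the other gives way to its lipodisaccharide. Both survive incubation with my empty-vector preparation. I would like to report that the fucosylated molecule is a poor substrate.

A hasty negative can mislabel a Nod factor hydrolase as inactive, since routine purification and assay at pH 5 may reveal only its chitin activity. When no Nod factor is cut, one extracts at pH 7.5, immediately adds glycerol, neutralises, and assays fresh at pH 7, diluting out the imidazole.

Your enzyme, however, cuts another Nod factor in the same tube, so that activity survived your handling. Keep your protocol. Repeat with independent purifications, test each substrate separately to exclude competition, and report the preference for the conditions you used.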